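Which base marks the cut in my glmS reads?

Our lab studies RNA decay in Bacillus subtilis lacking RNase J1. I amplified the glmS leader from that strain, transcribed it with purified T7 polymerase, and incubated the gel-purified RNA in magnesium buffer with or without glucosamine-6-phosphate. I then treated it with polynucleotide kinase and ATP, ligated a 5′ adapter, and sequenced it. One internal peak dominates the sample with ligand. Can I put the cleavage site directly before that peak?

Yes. The first base after the adapter should be +1, the first nucleotide of the downstream product.

A correction is needed when glmS is cleaved inside RNase J1-deficient B. subtilis. There, an unidentified activity removes two nucleotides from the 5′-hydroxyl product and leaves a monophosphate, so a monophosphate-specific library peaks at +3. Your RNA was made and cleaved with purified components. The strain supplied only the DNA template, and the transcript never met the cellular trimming activity. Your kinase step then made the original hydroxyl end ligatable.

You can map it in the ordinary way:

1. Select reads containing the adapter junction. Remove the adapter and any randomized bases belonging to it, and collapse duplicates if you included molecular identifiers.
2. Align the reads to the exact transcript you made, including any bases added by the promoter design. Exclude alignments with clipped 5′ ends, since their starts are ambiguous.
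3. Count the first aligned nucleotide of each read. Use these start counts for mapping, because whole-read coverage blurs the position.
4. Compare the samples with and without glucosamine-6-phosphate, using a spike-in for normalization if you have one. The internal end should be enriched with ligand, although the control may show some background cleavage.
5. Call the peak coordinate p, and report cleavage between p − 1 and p in transcript coordinates. Mind the strand if you convert to genome coordinates.
6. Run some of the reaction on a denaturing gel and check that the two product sizes agree with that assignment.

In your methods, state that the RNA was phosphorylated before ligation. This library locates the cut, but by itself it cannot tell you which chemistry the end originally had. If you want to show that too, prepare an aliquot without kinase, in which the peak should largely disappear.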